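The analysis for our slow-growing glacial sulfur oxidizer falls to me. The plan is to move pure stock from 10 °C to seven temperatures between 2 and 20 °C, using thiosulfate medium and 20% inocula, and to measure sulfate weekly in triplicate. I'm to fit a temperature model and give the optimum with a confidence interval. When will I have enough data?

A fit assumes one settled rate per temperature, but the first rates will come barely two generations after a shift. Where harm accrues over generations, early rates are too generous. Here that would lift the warm side of my curve, giving a tight interval around too high a peak.

A cold-adapted ammonia oxidizer can lead off fastest at a temperature it can't maintain, then slow beyond its second passage, probably from cumulative heat injury. I can only suspect this of our organism.

So I'll request at least three passages at the apparent peak, its neighbours and 10 °C, with dilution and sulfate at transfer fixed, and allow about a year for the cold end. I'll plot rate against passage first, and report temperatures that keep declining against the control as transient. Only rates shown to be settled will go into the model, and the fastest stable temperature will be my optimum.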